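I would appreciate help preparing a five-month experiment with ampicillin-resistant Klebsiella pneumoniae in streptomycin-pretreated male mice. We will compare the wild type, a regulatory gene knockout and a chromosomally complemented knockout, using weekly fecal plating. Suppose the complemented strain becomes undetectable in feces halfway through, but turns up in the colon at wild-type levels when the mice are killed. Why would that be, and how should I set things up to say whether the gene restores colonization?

What you describe does happen. In this mouse model, derivatives of one K. pneumoniae strain can be recovered from the gut about two to three months after they were last detected in feces. A complemented mutant can then have loads like the wild type's in the proximal intestine and colon, roughly 10 to 100 times the nominal fecal detection limit.

The cause has not been identified. The bacteria might occupy local reservoirs, leave intermittently, or leave steadily in numbers too low for a small sample to catch, but these ideas are untested. The following plan measures carriage whichever is true, although it will not tell them apart.

1. Fix one endpoint for all groups and keep every fecal-negative mouse until then. This matters most, because removing them as cleared discards the animals that could reveal internal rescue.

2. Continue weekly fecal cultures, including one on the last day. Necropsy gives only one time point, so these supply your time course.

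3. At necropsy, collect proximal intestine, ileum, cecum and colon contents into separate preweighed tubes, using clean instruments for each. A mutant can persist mainly in the lower gut, which a single site or pooled sample could obscure.

4. Weigh, suspend and serially dilute each sample. Plate on the medium you use for feces, such as LB agar with 100 µg/mL ampicillin.

5. Calculate CFU per gram as colonies × dilution factor × suspension volume ÷ (plated volume × sample mass in grams). Substitute one colony on the least diluted plate to get the nominal detection limit.

6. For each strain and segment, report loads, limits and the fraction of mice positive. Describe blank samples as undetected at that limit.

7. Compare the complemented strain with both other strains for shedding duration, gut load and location, one at a time.

If it sheds for less time than the wild type but restores the knockout's gut loads to about wild-type levels, report partial rescue of shedding and near-complete internal rescue.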